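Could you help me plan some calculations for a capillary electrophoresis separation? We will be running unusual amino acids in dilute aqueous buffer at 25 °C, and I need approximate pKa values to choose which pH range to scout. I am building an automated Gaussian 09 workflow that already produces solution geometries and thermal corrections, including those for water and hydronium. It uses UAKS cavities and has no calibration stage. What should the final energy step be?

Make it D-PCM with compensation for charge escaping the cavity. Default IEF-PCM tends to predict high here, and switching should trim errors by around 0.5–1 unit.

For every species, including water and hydronium, run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Have the workflow reject outputs lacking the compensation, because the benefit depends on it. Do not enlarge the basis.

Convert free energies of proton transfer to water (kcal/mol, 1 M) through pKa = ΔG/1.364 − 1.74. Validation is limited, so test familiar amino acids and scout at least two pH units either side.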